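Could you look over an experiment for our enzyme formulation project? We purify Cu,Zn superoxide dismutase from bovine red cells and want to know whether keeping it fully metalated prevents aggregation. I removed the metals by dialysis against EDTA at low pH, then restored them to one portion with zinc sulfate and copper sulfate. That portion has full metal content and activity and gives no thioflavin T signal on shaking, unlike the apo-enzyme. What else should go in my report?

First establish that restoring the metals changed nothing else. Your enzyme has a free cysteine, which copper could oxidize irreversibly without affecting your checks. Reconstituted human SOD1 can lose thiols and resist aggregation where cell-metalated protein does not, though the link is correlational and needs testing in yours.

Take untreated red-cell enzyme and measure its metals. Label it and both treated portions for three hours at 37 °C, using 0.5 mg/ml protein, 3 mM freshly made 5 kDa maleimide-PEG and 1% SDS at pH 7. A buried cysteine may label incompletely, so judge SDS-PAGE shifts against the untreated enzyme. If labeling drops, look for 32 or 48 Da additions to the intact mass, and see whether reducing and desalting recovers it.

Next, find conditions that aggregate untreated enzyme, starting with Teflon-bead shaking at 37 °C in 1 M guanidine at pH 3. Test your restored portion there, before and after stripping it again. Report metal protection from that portion only if thiols persist and stripping brings aggregation back. Otherwise, report untreated versus apo-enzyme with actual occupancies.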